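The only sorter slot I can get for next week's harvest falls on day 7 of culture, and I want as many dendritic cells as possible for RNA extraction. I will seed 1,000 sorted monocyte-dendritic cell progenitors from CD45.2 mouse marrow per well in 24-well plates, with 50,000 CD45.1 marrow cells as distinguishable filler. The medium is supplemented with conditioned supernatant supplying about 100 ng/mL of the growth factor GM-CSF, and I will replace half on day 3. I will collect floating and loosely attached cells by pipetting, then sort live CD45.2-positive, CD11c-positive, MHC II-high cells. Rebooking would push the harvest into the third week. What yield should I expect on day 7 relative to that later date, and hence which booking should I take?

Waiting would pay only if the sorted cells kept producing dendritic cells faster than those cells were lost. Monocyte-dendritic cell progenitors are already well along the myeloid pathway and have little capacity for self-renewal. In GM-CSF they divide for several days and differentiate, giving essentially one wave of progeny. Whole marrow can keep producing for longer because it contains earlier progenitors, but here those belong to the CD45.1 filler and will be gated out.

Could day 7 still be too early for high MHC II expression? These progenitors are only a few steps from differentiated cells, and GM-CSF cultures normally contain CD11c-positive, MHC II-high cells by about day 6. Extra time might raise that fraction, but mature dendritic cells divide little and survive for days, so the absolute number would probably fall. The longer-lived descendants tend to be adherent macrophages, which pipetting leaves behind.

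The filler outnumbers the progenitors fifty to one, so I also wonder about exhaustion of the medium. About 51,000 cells is a light starting load for a 24-well plate, however, and 100 ng/mL is a generous dose of GM-CSF. With a half change on day 3, that should carry the first week. Crowding and nutrient depletion would mainly penalise the later harvest.

As for having enough RNA, four to six net doublings would turn 1,000 progenitors into 16,000 to 64,000 descendants. If only a fraction passes the gate and survives sorting, that suggests thousands of cells per well. This is only a rough scale, but at a few picograms per cell it means nanograms of RNA, and waiting offers no evident way to improve it.

Take the day 7 booking and run the culture as planned. I expect it to fall at or near the peak and to give more dendritic cells than the third week, probably severalfold more, by which time few may remain. I am confident about the direction, though much less so about the exact ratio.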